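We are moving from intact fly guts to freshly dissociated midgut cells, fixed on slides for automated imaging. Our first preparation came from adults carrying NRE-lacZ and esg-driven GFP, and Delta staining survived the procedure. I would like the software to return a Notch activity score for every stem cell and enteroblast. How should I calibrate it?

Start by preparing cells from E(spl)mβ-lacZ adults. In intact guts, this line reveals weak stem cell activity beside much stronger enteroblast activity. NRE-lacZ misses the weaker population, and calibration cannot recover it.

Have the software classify GFP-positive cells by Delta, then score each as its mean β-galactosidase intensity minus the median of matching reporter-free cells. Process flies with adult-only Notch RNAi alongside, expecting their stem cell scores to approach zero. The evidence for this reporter may not carry over to dissociated material, so compare your first slides with whole mounts.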